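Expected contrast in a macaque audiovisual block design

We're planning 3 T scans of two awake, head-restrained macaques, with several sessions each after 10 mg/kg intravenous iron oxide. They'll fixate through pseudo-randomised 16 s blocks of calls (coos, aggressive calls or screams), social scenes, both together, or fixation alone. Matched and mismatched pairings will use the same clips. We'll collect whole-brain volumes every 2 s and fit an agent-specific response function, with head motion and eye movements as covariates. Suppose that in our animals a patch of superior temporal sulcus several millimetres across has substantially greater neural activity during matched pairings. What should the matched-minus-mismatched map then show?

With iron oxide at this dose, the signal mainly follows blood volume, so greater neural activity brings more iron into the voxel and darkens it. An agent-specific response function normally includes that inversion, making activation a positive coefficient. The response is slow, but 16 s blocks sampled every 2 s capture it well.

Could screams or aggressive scenes change heart rate enough to mimic activation? To affect this contrast, the change would have to differ between matched and mismatched blocks. Both use the same clips, so arousal from their content largely cancels. Any remainder caused by the mismatch itself should be small and widespread, and would be unlikely to create or erase a focal difference. A patch several millimetres across is also resolvable at typical macaque voxel sizes of 1–2 mm.

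The map should therefore show a localised positive matched-minus-mismatched cluster in that part of the superior temporal sulcus, corresponding to greater blood volume and lower raw signal during matched pairings.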